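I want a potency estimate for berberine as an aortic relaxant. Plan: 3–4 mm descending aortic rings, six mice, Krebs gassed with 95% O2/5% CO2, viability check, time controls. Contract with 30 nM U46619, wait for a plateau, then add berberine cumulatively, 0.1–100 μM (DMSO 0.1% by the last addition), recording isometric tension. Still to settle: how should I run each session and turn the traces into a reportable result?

Two things could distort this curve, and the first is solubility. Reaching 100 μM at 0.1% DMSO needs a roughly 100 mM stock, so check that it dissolves fully. Krebs chloride lowers berberine chloride's solubility from a few millimolar to roughly a few hundred micromolar, so only the top addition comes close. Depletion is negligible, since a 5 mL bath at 1 μM holds 5 nmol against about a milligram of tissue.

The second is timing. Berberine is a permanent cation and may act slowly, so rushed additions would understate potency. Seven half-log steps at roughly 5–10 minutes each take 35–70 minutes. U46619 tone usually holds that long, and your time controls will measure any fade.

Your plan should therefore give a usable estimate. Equilibrate rings at 37 °C and about 5–10 mN for an hour, washing regularly. Check viability with 60 mM KCl and endothelium with acetylcholine, wash out, and confirm that U46619 gives stable, submaximal tone. Add berberine at each new plateau, giving a paired ring matched DMSO on the same schedule. Express remaining tension above baseline as a fraction of the initial contraction, divide by the control's fraction at that time, and convert to percent relaxation. Average rings within each mouse, fit a logistic curve per mouse, and report mean pEC50 with its 95% confidence interval and maximal relaxation (n = 6), specifying 30 nM U46619 and endothelial status. If the curve has no upper plateau, report relaxation at 100 μM and the concentration giving 50% relaxation, if reached.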